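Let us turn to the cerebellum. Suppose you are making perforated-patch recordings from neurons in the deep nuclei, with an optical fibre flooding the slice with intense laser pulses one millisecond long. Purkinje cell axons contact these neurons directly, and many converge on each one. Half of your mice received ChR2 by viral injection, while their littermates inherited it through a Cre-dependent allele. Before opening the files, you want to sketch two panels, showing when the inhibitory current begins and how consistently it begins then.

Draw the inherited-allele group higher in the latency panel, and draw both groups low and overlapping in the jitter panel.

Many of you will want to raise both, reasoning that a slower response must be a sloppier one. But think of a clock that is always five minutes slow. It is late, and perfectly consistent. An axon with less opsin presumably takes longer to reach threshold, yet under intense light it takes nearly the same extra time on each pulse. Adding a constant moves the mean and leaves the standard deviation alone. Neither the laser nor the perforated patch changes that arithmetic.

To test your sketch, measure the interval from light onset to current onset in individual sweeps, since an averaged trace conceals the scatter. Take a mean and a standard deviation for each cell. Compare the groups on each measure separately, with Mann–Whitney tests and confidence intervals.

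Do run that test, because the supporting evidence comes from a single striatal pathway. And if you dim the laser towards threshold, or stimulate only a few axons, the prediction may fail.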